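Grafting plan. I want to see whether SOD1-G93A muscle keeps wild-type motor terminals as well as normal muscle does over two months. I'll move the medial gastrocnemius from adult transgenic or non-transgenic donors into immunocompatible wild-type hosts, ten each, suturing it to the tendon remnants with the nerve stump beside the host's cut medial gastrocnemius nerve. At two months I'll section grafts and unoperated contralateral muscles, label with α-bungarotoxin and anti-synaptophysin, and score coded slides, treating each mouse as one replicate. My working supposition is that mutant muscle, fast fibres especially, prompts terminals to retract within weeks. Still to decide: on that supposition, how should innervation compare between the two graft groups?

Innervation should be lower in the SOD1-G93A grafts, with fewer fully occupied endplates and more partly occupied or vacant ones. Non-transgenic grafts should be mostly reinnervated, though perhaps short of the nearly complete occupancy in the contralateral muscles.

Both graft types will degenerate and then regenerate from donor satellite cells, so the new fibres will keep the donor genotype. Host axons should arrive within roughly two to four weeks, leaving a month or more for retraction on the supposed timescale.

Could fast fibres fail to return and take the effect with them? The grafts would have to become mostly slow, which is very unlikely. Mouse medial gastrocnemius is overwhelmingly fast, regenerating fibres adopt fast myosin by default, and the host's medial gastrocnemius nerve supplies mainly fast motor axons. Any shift among fast subtypes should still leave plenty of fast mutant fibres in contact with terminals.

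Surgical damage is shared by both groups, so I'll keep the design and compare the percentage of fully innervated endplates per mouse, expecting a deficit in the mutant grafts.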